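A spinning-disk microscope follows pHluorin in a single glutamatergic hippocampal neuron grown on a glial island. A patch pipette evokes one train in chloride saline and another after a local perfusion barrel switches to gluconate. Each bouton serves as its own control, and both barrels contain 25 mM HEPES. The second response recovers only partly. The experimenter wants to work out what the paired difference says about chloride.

Start from what a vesicle contains when it reseals, which is a sample of the perfusate. Its pH then falls by approximately ΔpH = n/β, where n is the net proton delivery per litre and β is the mean buffer capacity.

With chloride present, its efflux is thought to support glutamate entry, which offsets the pumped charge. Thus n can grow until resting pH is reached, and β barely affects the endpoint. With chloride replaced, n appears to be capped, so raising β shrinks ΔpH. The same HEPES can therefore limit only the second response, and pairing cannot cancel its influence.

It follows that β must be varied independently of chloride. Perfuse chloride, gluconate and the non-buffering anion methanesulfonate, each at 5 and 25 mM HEPES. Fit normalised recoveries to F(t) = P + (1 − P)exp(−t/τ). Time acidification separately from the decay of fluorescence protected against a pH 5.25 quench just after stimulation.

If P vanishes with weaker buffering while slowing persists, assign only the slowing to chloride. The cap is inferred, and these recordings test its prediction in your preparation.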